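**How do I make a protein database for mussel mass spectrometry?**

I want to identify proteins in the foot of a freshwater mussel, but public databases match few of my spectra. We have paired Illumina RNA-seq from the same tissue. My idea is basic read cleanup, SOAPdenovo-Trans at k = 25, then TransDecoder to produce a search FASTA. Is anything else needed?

**Best answer**

Your search cannot identify proteins the assembly has lost, and "basic cleanup" could lose plenty. Lightly trimmed input can leave SOAPdenovo-Trans at k = 25 with about half the conserved genes it would otherwise recover, and fewer complete ORFs to translate. Trinity and Trans-ABySS actually gain slightly from light trimming, making them easier defaults.

For your pipeline, do this:

1. Correct the raw reads using Rcorrector.
2. Run Trimmomatic with adapter removal, then `SLIDINGWINDOW:4:15 MINLEN:30`. Dropping close to 25% of reads is a fair price.
3. Add runs at k = 21 and with multiple k-mers, plus Trinity. With strict filtering, either setting may tie or beat Trinity for completeness, although multiple k-mers can compromise accuracy and contiguity.
4. Repeat your preferred assembly with light trimming, and compare BUSCO recovery, complete ORFs and read mapping. The Q15 recommendation has only limited support, from plants, so check it in mussel.

Translate the best assembly and search your spectra against that.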